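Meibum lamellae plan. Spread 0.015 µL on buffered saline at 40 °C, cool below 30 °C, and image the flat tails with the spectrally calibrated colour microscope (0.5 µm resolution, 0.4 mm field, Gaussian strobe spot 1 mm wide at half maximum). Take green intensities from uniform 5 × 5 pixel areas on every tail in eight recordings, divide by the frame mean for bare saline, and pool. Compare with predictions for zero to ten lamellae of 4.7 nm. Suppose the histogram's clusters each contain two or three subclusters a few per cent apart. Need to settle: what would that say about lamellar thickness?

Let's start with what turning brightness into thickness assumes. The method suits a smooth, transparent film of known index, with sample and reference receiving the same light. Flat meibum tails fit the first part reasonably well. Their ordered chains could vary in packing or tilt, but before invoking that we should check the light.

Our spot is 1 mm wide at half maximum. If it is centred, the Gaussian gives about 90% of peak intensity at the field edge, 0.2 mm out, and about 80% in the corners of a square field. Dividing by the saline frame mean applies one number everywhere, so that gradient survives. Spectral calibration doesn't remove it either.

Would a smooth gradient give subclusters? It readily could, because we sample a limited number of tails, each contributing many similar readings from one location. Equally thick tails at different distances from the centre then form separate little peaks. We need only a few per cent, and we have 10 to 20% available. For scale, one lamella changes intensity by roughly 10% at best, so even some main cluster assignments could be wrong.

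So these subclusters would not show that lamellae differ in thickness, and uneven illumination is their likeliest source. We should subtract the dark frame, divide pixel by pixel by an averaged bare-saline image, and rebuild the histogram, checking strobe stability against saline within each frame. We expect the subclusters to merge. Only splitting that survives, and stays with a tail as it moves across the field, would justify considering different spacings or packing.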